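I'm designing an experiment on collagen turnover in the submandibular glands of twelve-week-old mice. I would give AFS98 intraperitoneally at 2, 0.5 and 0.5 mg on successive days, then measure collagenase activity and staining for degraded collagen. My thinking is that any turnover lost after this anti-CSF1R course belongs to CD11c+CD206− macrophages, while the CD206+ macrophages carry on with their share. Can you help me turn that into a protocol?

Build the protocol around losing both populations. The schedule you propose can markedly deplete CD206+ macrophages along with CD11c+CD206− cells. Relative sparing does occur with other regimens, but outcomes vary from lab to lab, and changing dose or route is not a proven way to obtain it.

Before any collagen assays, put four mice through your exact injections and give isotype antibody to four of the same age and sex. Harvest on your intended assay day. Use one gland for flow cytometry, adding counting beads so that you can express each subset as cells per gland. Frequencies will not do, because macrophages dominate the CD45+ pool and their loss shrinks it. Section the second gland and count IBA1+ cells with and without CD163, which serves in place of CD206.

Should both readouts show that only the CD206− population has dropped, you can describe the depletion as selective in number. Should both populations drop, even by different amounts, the experiment cannot divide collagen turnover between them.

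Write the aim as testing combined macrophage depletion, and set group sizes after this pilot.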